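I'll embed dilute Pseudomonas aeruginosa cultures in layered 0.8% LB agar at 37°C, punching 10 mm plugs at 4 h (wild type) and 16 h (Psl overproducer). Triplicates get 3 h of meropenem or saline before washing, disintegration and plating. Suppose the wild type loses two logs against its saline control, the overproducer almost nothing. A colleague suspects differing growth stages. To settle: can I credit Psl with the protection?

I start with what meropenem needs. It blocks cell wall cross-linking, so it kills growing cells quickly and non-growing cells poorly. At 4 h, a dilute wild-type inoculum in LB agar should still be forming small, actively dividing microcolonies. By 16 h, I would expect much denser aggregates that are short of oxygen and largely slow-growing or stationary. That difference alone could turn a two-log kill into almost none.

Could the later sampling simply compensate for the cost of making Psl? To reach the same stage at 16 h, the overproducer would need to grow roughly four times more slowly, for example doubling every two hours instead of every half hour. I would expect a much smaller penalty, perhaps tens of percent as a rough estimate, which leaves it many generations further along. Even if it really were that slow, it would undergo far fewer divisions during the 3 h exposure, which would itself reduce killing. The saline controls correct for cell numbers, but not for this difference in susceptibility.

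I also wonder whether Psl clumps could survive disintegration and distort the counts. That would affect both treated and saline plugs and partly cancel, so it is an unlikely source of a hundredfold difference, and microscopy of the homogenate would check it.

So I can't credit Psl from this comparison, and your colleague's explanation is the likelier one. I would expect 16 h wild-type plugs to survive meropenem well too. I would treat both strains at both 4 h and 16 h, counting CFU at the start of exposure and after saline to establish density and growth during treatment. I would also include a psl deletion in the overproducer background, or compare induced and uninduced cultures if the construct allows it. Protection that follows Psl at matched growth rate and density would support the claim.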